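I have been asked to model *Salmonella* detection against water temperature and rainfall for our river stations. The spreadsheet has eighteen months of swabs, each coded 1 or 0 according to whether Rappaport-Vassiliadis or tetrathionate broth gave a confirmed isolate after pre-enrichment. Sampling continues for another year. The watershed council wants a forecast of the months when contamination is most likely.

Every zero here rests on two selective broths. Both can miss *Salmonella* that remains culturable in the pre-enrichment, sometimes for months, so my temperature coefficient could partly describe culture failure.

I will ask the lab to also streak every pre-enrichment directly onto XLT-4, confirm suspects, and assign zero only when all routes are negative. Since evidence across watersheds is thin, I will fit the coming year with and without the added positives and compare forecasts. The older records stay separate, labeled as broth-only detection.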